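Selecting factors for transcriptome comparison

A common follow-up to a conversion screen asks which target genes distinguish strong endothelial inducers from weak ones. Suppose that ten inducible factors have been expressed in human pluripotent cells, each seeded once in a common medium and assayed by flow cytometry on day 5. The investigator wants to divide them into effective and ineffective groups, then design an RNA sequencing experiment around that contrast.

The groups must be validated first, since culture conditions can put capable factors among the failures. Retest each in LaSR basal, mTeSR and plain DMEM/F12, both undisturbed and replated on day 2 at about 18,000 cells/cm². Medium alone can shift ETV2 conversion about threefold, and replating can raise SOX17-driven VE-cadherin positivity roughly tenfold, although that evidence comes chiefly from one line. Label a factor ineffective only if it is expressed yet remains weak across media, densities and induction lengths. Otherwise, the sequencing contrast may rest on false labels.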